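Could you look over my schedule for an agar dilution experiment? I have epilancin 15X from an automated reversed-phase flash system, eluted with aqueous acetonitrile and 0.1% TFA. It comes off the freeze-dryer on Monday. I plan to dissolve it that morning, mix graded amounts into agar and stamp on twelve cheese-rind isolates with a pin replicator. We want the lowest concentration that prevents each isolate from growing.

Move the plating back about five days. Flash purification with TFA leaves trifluoroacetate on the peptide just as HPLC does, and ordinary drying will not dislodge it. Amounts harmless to your isolates can still make epilancin seem much less active.

On Monday, dissolve the powder in 2 mM HCl at about 3 mL per mg, freeze it and lyophilize overnight. Complete at least three such cycles before dissolving in water, measuring the concentration and pouring plates. The effect's size is poorly defined, so include replicate plates with equimolar untreated peptide.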